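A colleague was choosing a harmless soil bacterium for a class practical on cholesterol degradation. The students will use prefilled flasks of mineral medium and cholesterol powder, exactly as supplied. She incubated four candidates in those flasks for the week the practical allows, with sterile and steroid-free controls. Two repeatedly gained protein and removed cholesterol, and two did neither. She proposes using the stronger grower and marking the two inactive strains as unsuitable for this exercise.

Accept her choice and use the stronger grower. Retesting with methyl-β-cyclodextrin and with tyloxapol would matter if she were deciding whether the other strains can use cholesterol at all, since a capable strain may need one particular carrier. Here the students will use the flasks exactly as supplied, and she tested that very condition. A strain that needed an additive would still fail in class. Her label of unsuitable for this exercise is accurate, and she need only record the medium and incubation time beside it.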